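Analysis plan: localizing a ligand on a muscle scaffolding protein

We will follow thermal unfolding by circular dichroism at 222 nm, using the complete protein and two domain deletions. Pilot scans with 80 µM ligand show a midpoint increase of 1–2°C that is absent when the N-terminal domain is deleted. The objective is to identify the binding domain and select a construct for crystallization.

A quick assignment to the N-terminal domain could mistake diffuse surface binding for a site, since detergent can show the same dependence on a domain. Each construct will therefore also be scanned with 80 µM CHAPS, in replicate, against solvent-matched references. Because published experience is inconsistent and detergents can raise or depress midpoints, the analyst must establish the direction and extent of this background. Ligand shifts resembling it will be classed as inconclusive. Any assignment will additionally require surface plasmon resonance responses that level off at a credible binding ratio.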